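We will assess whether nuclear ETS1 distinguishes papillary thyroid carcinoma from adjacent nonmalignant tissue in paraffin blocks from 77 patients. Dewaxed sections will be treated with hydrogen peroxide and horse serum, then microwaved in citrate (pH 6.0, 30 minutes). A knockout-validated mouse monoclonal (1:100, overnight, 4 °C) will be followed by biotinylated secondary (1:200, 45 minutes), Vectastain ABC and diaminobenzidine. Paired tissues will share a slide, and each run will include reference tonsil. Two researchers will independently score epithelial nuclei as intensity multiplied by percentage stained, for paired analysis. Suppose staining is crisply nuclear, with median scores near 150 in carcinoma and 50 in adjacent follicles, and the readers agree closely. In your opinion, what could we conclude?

Let's ask what could turn these nuclei brown besides ETS1. Knockout validation supports the primary antibody, but says little about the detection reagents in thyroid. Thyroid cells contain endogenous biotin, citrate heating can expose it, and we have no biotin block, so the ABC reagent could bind directly. Tonsil would not reveal that. However, this biotin is mostly mitochondrial and gives granular cytoplasmic staining. Biotin-rich nuclei occur in unusual settings, such as cribriform-morular tumours, far too rarely to shift a median across 77 patients. Residual peroxidase and stray secondary binding would likewise mark red cells, cytoplasm, colloid or stroma. To explain our result, background would have to supply about 100 score points specifically in tumour nuclei, which fits poorly with the crisp pattern. A no-primary thyroid section would document this cheaply.

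We might also wonder whether nuclear morphology biases the scores, since papillary nuclei are enlarged and cleared, and both readers will recognise the cancer. That could nudge an intensity grade in borderline cases, but is unlikely to produce a threefold gap. Sharing a slide also gives each pair the same retrieval and development.

So, provided the paired analysis bears out the medians, we can conclude that nuclear ETS1 immunoreactivity is substantially higher in papillary carcinoma than in adjacent follicles, most likely reflecting more nuclear ETS1 protein. The scores do not imply exactly three times as much protein. Using ETS1 diagnostically would additionally require examining score overlap, validating a cutoff and testing benign mimics.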